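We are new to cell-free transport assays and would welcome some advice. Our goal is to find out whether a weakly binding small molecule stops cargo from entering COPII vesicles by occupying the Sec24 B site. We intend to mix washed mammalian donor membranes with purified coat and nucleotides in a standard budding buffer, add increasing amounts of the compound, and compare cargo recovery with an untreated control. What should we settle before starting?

Settle the anion first. Standard budding buffers hold roughly 110–160 mM acetate, and the arginines that recognize export-signal carboxylates also bind acetate. That excess could partly fill the B site and mask a weak inhibitor. Make a tenfold stock of 200 mM HEPES at pH 7.2, 1.1 M KCl and 20 mM MgCl2, and dilute it for reactions and the last membrane wash. Store coat proteins in chloride, and use chloride for salt-matched controls. The interference has no established size, but you can measure it by testing each anion, with and without compound, at equal ionic strength.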